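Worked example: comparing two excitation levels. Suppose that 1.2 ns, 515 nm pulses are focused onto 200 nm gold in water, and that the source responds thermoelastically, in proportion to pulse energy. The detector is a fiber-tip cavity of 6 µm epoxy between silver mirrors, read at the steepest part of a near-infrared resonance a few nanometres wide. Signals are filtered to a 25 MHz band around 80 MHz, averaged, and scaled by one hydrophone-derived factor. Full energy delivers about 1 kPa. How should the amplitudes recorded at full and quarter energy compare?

I start at the gold, where some light is reflected and the rest becomes heat, a little of which launches sound. With a proportional thermoelastic source, quarter energy gives the same waveform at a quarter of the pressure, about 250 Pa. Spreading, absorption in water and reflection at the fiber tip discard much of the sound, but the same fraction each time, since 1 kPa is far too weak for appreciable nonlinear propagation.

Next the pressure becomes a resonance shift, and I wonder whether the stronger pulse could run off the linear slope. Dividing 1 kPa by an epoxy modulus of a few gigapascals gives a strain of roughly 3 × 10⁻⁷, or a shift of about half a picometre. Compression would need an appreciable fraction of a linewidth several thousand times larger. Even allowing for mechanical resonance and pressure outside the detected band, I have ample margin.

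The filter then leaves behind the same share of each spectrum, and the hydrophone factor cancels in the ratio. Residual noise could inflate the smaller peak, but averaging makes that minor once the pulse is clearly resolved.

I expect a ratio of about 4:1, with roughly 1 kPa at full energy, 0.25 kPa at quarter energy, and the same waveform shape.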